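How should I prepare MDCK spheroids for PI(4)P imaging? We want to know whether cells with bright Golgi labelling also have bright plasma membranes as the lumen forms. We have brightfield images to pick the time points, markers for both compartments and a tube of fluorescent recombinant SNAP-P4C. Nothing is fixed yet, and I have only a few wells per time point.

One preparation will do. Separate digitonin and saponin samples are an antibody requirement, and would prevent you from pairing the signals. Your probe labels Golgi, plasma membrane and endosomes together.

Fix for 20 minutes in prewarmed 4% paraformaldehyde with 0.2% glutaraldehyde, then quench. Stain on ice for 45–60 minutes with 500 nM probe, 0.5% saponin and 5% BSA in PIPES buffer. Wash cold and post-fix in 2% paraformaldehyde, starting on ice. The evidence comes mostly from HeLa cells, so confirm each pool against markers in your spheroids.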